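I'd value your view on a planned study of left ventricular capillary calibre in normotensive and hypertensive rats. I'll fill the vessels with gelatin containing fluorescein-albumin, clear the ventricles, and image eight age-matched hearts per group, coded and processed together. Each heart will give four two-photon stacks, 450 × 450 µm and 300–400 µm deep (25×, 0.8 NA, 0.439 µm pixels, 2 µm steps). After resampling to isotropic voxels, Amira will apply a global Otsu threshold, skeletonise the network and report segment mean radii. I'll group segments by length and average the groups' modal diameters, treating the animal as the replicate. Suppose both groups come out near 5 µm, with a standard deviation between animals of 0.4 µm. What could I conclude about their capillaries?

The fluorescence reports where gelatin sits after filling and clearing, so I start by asking whether a real difference could vanish on the way to that number.

Otsu thresholding could misplace the edges, especially as signal fades with depth and axial blur stretches the profiles. A 5 µm lumen spans about eleven original pixels, and a one-pixel error on each wall changes its diameter by 0.9 µm. That matters for absolute calibre, but a shared offset largely cancels between hearts processed together. To hide a 1 µm narrowing, the error would have to be about that much larger in hypertensive hearts, which seems unlikely with the same bright filler. Provided resampling keeps the fine pixel size, narrower casts should read narrower.

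I also wonder about vessels that never fill. They give no signal, so closed or lost capillaries could leave the modal diameter untouched. That limits the claim to filled vessels without undermining their comparison.

With eight animals per group, the standard error of the difference is 0.2 µm, giving a 95% interval of roughly ±0.43 µm. I would conclude that typical filled capillaries have similar calibre in these preparations, with differences much beyond 10% unlikely if the means nearly coincide. I would not extend that to capillary density or diameters in the beating heart.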